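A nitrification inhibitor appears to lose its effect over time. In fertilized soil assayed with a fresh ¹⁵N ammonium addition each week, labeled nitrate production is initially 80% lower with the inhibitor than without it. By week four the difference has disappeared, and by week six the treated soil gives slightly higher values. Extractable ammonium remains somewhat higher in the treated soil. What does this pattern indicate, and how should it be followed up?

Most likely the inhibitor is degrading, and the recovering nitrifiers are using the ammonium it preserved. Four to six weeks is a plausible lifetime for common inhibitors in warm soil.

However, labeled nitrate probably understates that recovery. The larger ammonium pool in treated soil dilutes each tracer addition more, so equal labeled nitrate production at week four implies that total nitrification is already higher there. The initial 80% inhibition could also be overstated if the pools differed by then.

First, divide each week's excess ¹⁵N nitrate production by the mean excess ¹⁵N fraction of the ammonium during that assay. Measure this in saved extracts, or estimate it from pool sizes and the dose.

Then take aged treated and control soils, bring them to equal ammonium concentration and enrichment, and assay for 24 hours with and without fresh inhibitor, using about four replicates. Restored inhibition points to loss of the compound, which residue analysis can confirm. A weak response only in treated soil suggests less sensitive nitrifiers, making bacterial and archaeal amoA worth measuring. If the overshoot vanishes at equal ammonium, substrate supply explains it. If it persists, check pH, since the controls may have acidified more.

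Judge usefulness by cumulative nitrate production, because a few weeks' delay may be enough for crop uptake. If it isn't, test a split application.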